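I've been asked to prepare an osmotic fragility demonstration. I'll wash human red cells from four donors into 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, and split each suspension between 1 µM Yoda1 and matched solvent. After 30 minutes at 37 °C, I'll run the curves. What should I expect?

Donors differ in fragility, but each supplies its own control, so that needn't worry me.

I am relying on one early reading, though, and a slow response would look like none. That can mislead only if my conditions make the response slower than my schedule allows. RPMI with Albumax would do so: there, this dose takes about 6 hours to dehydrate cells detectably, probably because calcium is low.

My cells will be in saline with 2 mM calcium, the very condition in which 30 minutes is enough. I expect the treated curves to move toward lower tonicity. I'll keep the schedule, dilute 10 µL into 250 µL of each hypotonic saline, spin after 5 minutes and read the supernatants at 415 nm.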